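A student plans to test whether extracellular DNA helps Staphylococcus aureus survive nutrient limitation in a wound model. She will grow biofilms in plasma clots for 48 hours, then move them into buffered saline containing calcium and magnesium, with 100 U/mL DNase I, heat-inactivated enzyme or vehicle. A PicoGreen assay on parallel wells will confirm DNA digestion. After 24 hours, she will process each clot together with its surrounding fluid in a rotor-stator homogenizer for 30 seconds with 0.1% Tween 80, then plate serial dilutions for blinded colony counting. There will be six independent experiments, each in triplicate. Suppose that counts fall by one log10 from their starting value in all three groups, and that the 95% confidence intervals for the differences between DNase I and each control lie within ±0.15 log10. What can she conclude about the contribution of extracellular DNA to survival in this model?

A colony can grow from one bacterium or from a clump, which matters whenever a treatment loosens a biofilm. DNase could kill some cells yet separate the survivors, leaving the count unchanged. Does her processing remove that possibility? Collecting the fluid recovers released cells, but nothing shows that thirty seconds with a homogenizer and Tween reduces staphylococcal clusters to the same size in all groups. DNA helps bind those clusters, and only one group has had it digested. If DNase halved both the number of survivors and the number of living cells per clump, the plates would look just like the controls. PicoGreen would confirm digestion, and six experiments could agree closely, because each would carry the same bias.

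Her interval therefore limits the difference in colony-forming particles, while the difference in living cells could be larger. She should report that recoverable counts did not differ and that dispersal could have masked extra death, without claiming that it did.

To reach a conclusion about survival, she should examine the suspensions she plates under a microscope. If clumping differs, she should give every group a brief DNase digestion just before plating and compare counts once particle sizes match.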